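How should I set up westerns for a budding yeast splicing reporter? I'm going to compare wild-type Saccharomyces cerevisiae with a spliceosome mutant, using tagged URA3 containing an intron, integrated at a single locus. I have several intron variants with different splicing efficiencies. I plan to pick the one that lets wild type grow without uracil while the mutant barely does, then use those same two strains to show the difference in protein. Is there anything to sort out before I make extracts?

Find out whether your chosen variant makes enough protein to compare. With plasmid ura4 reporters in fission yeast, a weak construct can separate strains nicely on plates while giving little product even in wild type. Whether that carries over to an integrated budding yeast reporter is unknown, and one gel will tell you about yours.

Make extract from wild type carrying your most efficiently spliced variant. Load a serial dilution of it next to your two test strains, and read the result as follows.

- If wild type gives a clear band and the mutant a weaker one, keep your reporter.
- If both are faint, load more. If they stay faint, try a variant of intermediate efficiency first.
- If both are clear and equal, look for another explanation for the growth difference.

Should you need to switch, put your range of variants into both backgrounds and choose by the blot, without rejecting one just because both strains grow. Keep the weak variant for plates, and begin any RT–PCR with the one that resolves the protein difference.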